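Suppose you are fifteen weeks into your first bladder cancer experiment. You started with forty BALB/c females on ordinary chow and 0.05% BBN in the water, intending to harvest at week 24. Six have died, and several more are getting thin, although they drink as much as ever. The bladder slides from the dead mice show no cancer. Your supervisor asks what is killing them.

Your first answer should be invasive urothelial carcinoma of the renal pelvis or ureter. In this strain and sex, expect it in close to nine in ten evaluable mice by weeks 17–20, while most bladders remain free of cancer. That is why your slides tempt you to blame toxicity. Section both kidneys and both entire ureters alongside every bladder, casualties included. Expect more losses, and harvest near week 17. Leave the chow unchanged, since diet can move the tumor site. The evidence is thin, so let necropsy settle the diagnosis.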